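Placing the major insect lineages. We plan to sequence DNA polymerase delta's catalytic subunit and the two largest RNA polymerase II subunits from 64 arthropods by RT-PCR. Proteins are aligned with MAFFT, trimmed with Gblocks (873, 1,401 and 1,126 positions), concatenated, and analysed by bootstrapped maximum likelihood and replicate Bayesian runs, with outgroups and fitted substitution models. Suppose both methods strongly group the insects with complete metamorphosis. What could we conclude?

Concatenation assumes that the three genes share a history, so it is worth considering whether the combined tree could conceal a real disagreement. For that to mislead us here, at least one gene would need a strong, false signal uniting these insects, arising from something like mistaken orthology, gene transfer or incomplete lineage sorting.

These are essential, conserved genes that are normally single-copy, so comparing the wrong copies or sampling a transferred gene is unlikely. Incomplete lineage sorting matters mainly where successive splits were very close together, and such short branches leave little time for the many shared substitutions that strong support usually requires in conserved proteins. Separate gene trees would probably differ at some weakly supported nodes, because each has only 873 to 1,401 positions. That is ordinary sampling noise, which pooling all 3,400 positions helps to reduce. The group is also independently supported by features of development, including the pupal stage and internally developing wings, and an accidental conflict among genes would be unlikely to assemble exactly those insects.

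We could conclude that the three proteins together strongly support the sampled insects with complete metamorphosis as a monophyletic group, Holometabola, consistent with a single origin of complete metamorphosis in their common ancestor.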